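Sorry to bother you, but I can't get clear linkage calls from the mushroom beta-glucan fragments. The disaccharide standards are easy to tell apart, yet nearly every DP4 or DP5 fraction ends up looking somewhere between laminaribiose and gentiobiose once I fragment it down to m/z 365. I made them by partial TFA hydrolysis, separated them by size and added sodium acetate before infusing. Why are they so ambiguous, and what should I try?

You're most likely seeing real mixtures of 1,3 and 1,6 linkages. Mushroom beta-glucans commonly contain both, so partial hydrolysis gives several isomers at each DP, which size separation leaves together. Even in a pure isomer, m/z 365 can come from different positions in the chain, blending the two patterns.

I'd first run one DP4 fraction on porous graphitized carbon with a shallow water and acetonitrile gradient, then add sodium and fragment each peak. Reduce a small aliquot with borohydride to collapse the anomer pairs. Several remaining peaks confirm an isomer mixture, while a single peak points to mixed linkages within one molecule.

Use unreduced material for the linkage calls, and read the cross-ring losses at each stage (m/z 851, 689 and 527), since they report mainly on that ion's reducing end. Losses of 60, 90 and 120 Da near 5:3.5:1 suggest 1,6, while 1,3 needs a 90 Da loss at least five times each of the others. Exchange in oxygen-18 water shifts fragments retaining the original reducing end by 2 Da, letting you isolate that disaccharide at m/z 367.

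Branch points can mimic a blend too. A 1,6 ion made by cleaving the 3-arm off a 3,6-branch can give about 4:6:1. The ratio is less certain for glucans, so where possible, remove that arm first and the reducing-side residues last, and see whether the 60 Da loss leads again.

Activation differences can also shift the ratios, so take laminaritetraose through the same route. If its m/z 365 doesn't resemble laminaribiose, adjust the collision energy or use it as your reference.

If branching still obscures things, permethylate before MSn to mark the cleavage sites, or use GC-MS methylation analysis for overall linkage proportions.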